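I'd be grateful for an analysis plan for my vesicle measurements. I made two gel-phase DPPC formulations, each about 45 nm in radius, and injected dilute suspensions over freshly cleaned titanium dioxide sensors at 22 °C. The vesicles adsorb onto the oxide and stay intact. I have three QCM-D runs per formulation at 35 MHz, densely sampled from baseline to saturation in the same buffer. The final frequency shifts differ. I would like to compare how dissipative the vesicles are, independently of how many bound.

Use the standard linear extrapolation of the acoustic ratio, ΔD/|Δf|, to zero frequency shift.

What decides this is how the vesicles are attached. When linkers hold them roughly 10 nm or more above a sensor, hydrodynamic interactions keep the ratio changing down to the lowest measurable coverage. An intercept then depends on the fitting window, and one compares a in ΔD = a|Δf|^0.85 instead. Your vesicles rest on the oxide itself, so that difficulty does not arise.

1. Apply the same frequency normalization to all six runs. Set Δf and ΔD to zero on the stable buffer baseline just before the vesicles arrive, because small offsets strongly affect the early ratios.
2. Calculate ΔD/|Δf| through the adsorption phase and plot it against |Δf|. Leave out the earliest points, where either signal is comparable to noise or drift.
3. Select the initial straight region. This choice matters most. Above about 5% area coverage, the frequency shift is no longer proportional to the number of adsorbed particles, and dissipation commonly passes through a maximum near 20%. Your saturation values are therefore a poor basis for comparison.
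4. Fit ΔD/|Δf| = R₀ + m|Δf| to that region in each run. The intercept R₀ estimates the ratio for a vesicle without neighbors.
5. Move the ends of the window a little and make sure that R₀ holds within its uncertainty. If too few early points remain, repeat the run with a more dilute suspension.
6. Give the mean and spread of the three intercepts for each formulation, in 10⁻⁶/Hz, along with the overtone, normalization and fitted range.

The formulation with the higher R₀ dissipates more per unit frequency shift, regardless of how much eventually bound. Bear in mind that this describes the vesicle as adsorbed, so it includes the effects of any flattening and of its contact with the oxide.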